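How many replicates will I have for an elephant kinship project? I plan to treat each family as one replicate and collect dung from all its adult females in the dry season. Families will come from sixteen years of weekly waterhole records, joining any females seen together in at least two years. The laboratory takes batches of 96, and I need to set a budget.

Best answer: You can't count replicates yet, because their boundaries depend on ties that never lapse. The longer such a tally runs, the more chances separate groups have to become one entry.

A similar rule can lump sperm whale units that are gradually merging, and matrilines that are often apart. For your elephants this is a suspicion, but it would leave you with too few families, probably with diluted relatedness. Removing single bridging links wouldn't expose families joined by many ties.

Before budgeting, build an association network for each well-observed year, calculate its modularity, and tabulate how often the subsets are together. Cohesive families should show no recurring division. Label fluctuating subsets as modules within one family. Keep originally distinct families separate even if they now travel together, and record when they merged. Count from that list, noting that a merged pair may not supply two independent replicates.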